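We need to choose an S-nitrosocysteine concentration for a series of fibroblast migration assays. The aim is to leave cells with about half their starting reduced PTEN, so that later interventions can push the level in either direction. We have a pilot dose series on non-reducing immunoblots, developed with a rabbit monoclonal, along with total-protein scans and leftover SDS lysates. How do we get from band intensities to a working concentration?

Choosing the dose where oxidized/(oxidized + reduced) reaches one half could badly overdose the cells. S-nitrosocysteine can generate oxidized PTEN that the antibody barely recognizes.

To see the consequence, let P be PTEN per unit of total protein, f its oxidized fraction, k the signal per unit of reduced PTEN, and e the relative detectability of oxidized PTEN. The normalized bands are:

R = kP(1 − f)

O = ekPf

Thus O/(O + R) = ef/(1 − f + ef), which reaches one half at f = 1/(1 + e). If e were hypothetically 0.2, the apparent midpoint would mean about 83% oxidation.

R contains no e. Provided P stays constant, k and P cancel between samples on one blot, giving:

**Percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated).**

To obtain these values, clear any excess alkylator and divide each lysate, controls included, three ways. Give the portions vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes in darkness at 25°C. Stop with non-reducing sample buffer containing 100 mM maleimide, and blot matched aliquots from a single gel. Normalize reduced bands to total-protein stain, because dividing by summed PTEN would bring e back in. The vehicle lane gives R and the DTT lane gives T. Interpolate the dose producing 50% loss.

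Before adopting it, confirm that T is flat across doses. A decline could reflect degradation, lost cells, irreversible oxidation or incomplete reduction. With full recovery, T = kP, so 100 × (1 − R/T) estimates reversible oxidation including the basal level. Rescue by DTT alone supports a disulfide, while rescue by ascorbate points toward an S-nitrosothiol. Test the ascorbate against a known S-nitrosothiol.

These estimates lack calibration against absolute occupancy and overlook modifications that change neither migration nor recognition. Poor detection is documented for only one monoclonal in rat smooth muscle cells. If your resolved bands satisfy O + R = T throughout, the ordinary ratio holds.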